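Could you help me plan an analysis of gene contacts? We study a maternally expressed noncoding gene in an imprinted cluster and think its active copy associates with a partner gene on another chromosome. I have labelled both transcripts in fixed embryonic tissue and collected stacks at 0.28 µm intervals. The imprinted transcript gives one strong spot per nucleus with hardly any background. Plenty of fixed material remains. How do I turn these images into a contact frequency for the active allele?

The usual approach is to count neighbouring RNA spots as gene contacts, but this assumes that each spot sits on its gene. RNA can form one strong focus elsewhere, creating false contacts and hiding real ones. For an affected transcript, most spots may be off the locus. That warning rests on one transcript in one tissue, and being noncoding does not predict failure, so test both of yours.

1. **Add the DNA signals.** This is the essential change. Hybridize a biotinylated RNA-detecting probe to undenatured, 3D-preserved cells and develop with tyramide. Briefly repermeabilize, denature, and hybridize the matching locus probe in a contrasting colour. Do this separately for each gene.
2. **Run controls alongside.** Include RNase-treated material and, ideally, a transcript known to stay at its locus.
3. **Measure the separation.** In confocal stacks showing both alleles, convert coordinates to micrometres and calculate d = √(Δx² + Δy² + Δz²) from each RNA centre to the closest allele centre.
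4. **Define proximity.** Three of your z-steps suggest a cutoff near 1 µm. Confirm that the control transcript meets it.
5. **Summarize each transcript.** Give all the distances and the share at a locus. Tabulate multispot nuclei separately, distinguishing signals at both alleles, which suggest biallelic expression, from remote extras or beaded trails, which suggest released RNA.
6. **Score contacts if the tags hold.** When spots consistently adjoin loci, let the RNA identify the active copy, then measure from its DNA to the partner's DNA.
7. **Replace any tag that fails.** Do not assign distant spots to the nearest allele, which may not be their source. Try a validated transcript from a tightly linked gene whose imprinting is independently established, and use it to distinguish the parental copies.

Meanwhile, describe your current results as proximity between RNA foci, and state that the alleles have not been located.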